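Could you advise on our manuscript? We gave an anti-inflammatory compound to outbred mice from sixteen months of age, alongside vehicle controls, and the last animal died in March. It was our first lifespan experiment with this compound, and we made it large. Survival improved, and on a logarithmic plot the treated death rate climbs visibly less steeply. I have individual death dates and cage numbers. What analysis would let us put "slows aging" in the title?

That title needs a second, independent cohort. A highly significant flattening can disappear on repetition even when the survival benefit holds. In the Gompertz model, h(t) = a·exp(bt), a higher fitted baseline forces a shallower slope for the same benefit. Your large sample narrows the intervals without revealing how cohorts differ.

For this manuscript, lead with survival curves and the Cox hazard ratio, and use "extends survival" in the title. Fit both Gompertz parameters by arm, counting from sixteen months among mice alive then. Present baseline and doubling time, ln(2)/b, with intervals as a description of these animals. Look at whether the treated baseline rose, since extra early deaths could explain your flatter line.

Next, enroll a fresh cohort with its own controls and analyze it separately. Compare the treatment effects on slope with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then do the same for log baseline. You can argue for slower demographic aging if a similarly sized flattening returns. A nonsignificant z from an imprecise repeat is not enough.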